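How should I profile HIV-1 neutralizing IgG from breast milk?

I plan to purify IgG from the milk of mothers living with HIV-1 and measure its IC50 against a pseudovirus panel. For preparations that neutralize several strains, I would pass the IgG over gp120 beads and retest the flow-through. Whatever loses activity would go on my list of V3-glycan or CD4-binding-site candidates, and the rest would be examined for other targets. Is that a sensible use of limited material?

I would change the branching, because it could discard real V3-glycan responses. With blood plasma, monomeric gp120 barely reduces the activity of some broad samples that nevertheless need the N332 supersite. Other labs get good depletion of N332-dependent samples, so you will have to see how milk IgG behaves in your hands.

Ask about the glycans directly. Titrate each preparation on wild-type pseudoviruses alongside matched versions lacking one or two supersite glycans. Since you measure concentrations, lost potency appears as a higher IC50. A reasonable working rule is a rise of more than 2-fold in more than three backgrounds, preferably spanning subtypes. Pick viruses sensitive enough for that rise to fall within your concentration range, and call a preparation unresolved if too few qualify.

If a mutant-sensitive preparation depletes poorly, test its gp120 and control-bead flow-throughs together on one affected virus pair. Should the gp120 flow-through still show the shift, your beads are missing N332-dependent IgG.

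With so little material, spend it on the mutant comparisons first and use the leftovers for beads.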